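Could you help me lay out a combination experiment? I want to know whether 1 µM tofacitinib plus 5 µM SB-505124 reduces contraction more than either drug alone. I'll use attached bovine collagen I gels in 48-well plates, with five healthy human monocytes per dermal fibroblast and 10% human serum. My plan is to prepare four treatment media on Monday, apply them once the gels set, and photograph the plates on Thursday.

That layout could wrongly suggest that JAK inhibition contributes nothing. In these gels, tofacitinib given at setup leaves contraction strong, whereas addition at 24 hours strongly inhibits it. SB-505124 behaves the other way around.

Run vehicle, SB-505124 on Monday, tofacitinib 24 hours later, and a combination following those same timings. Match solvent additions on both days, and keep a Monday tofacitinib arm to check the pattern with your fibroblasts. Whether combining helps is still an open question, so judge the staggered combination against each drug given at its own effective time.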